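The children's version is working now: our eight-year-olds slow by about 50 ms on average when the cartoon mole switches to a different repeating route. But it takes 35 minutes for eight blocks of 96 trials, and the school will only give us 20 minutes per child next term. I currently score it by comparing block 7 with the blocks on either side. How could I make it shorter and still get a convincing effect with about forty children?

I'd run six blocks of 60 trials: four on the practised route, one on the other route, and a final one back on the original. That is 360 trials, or about 16 to 17 minutes at your current pace, leaving a little time for settling in. Keep the return block, because the recovery shows that the slowing isn't just tiredness. Adjust the block length to fit whole repetitions of your route.

With less training, I'd plan for an effect nearer 30 ms. Forty children gives you about 80% power if the mean cost is 0.45 times its standard deviation across children, so 30 ms would do with a standard deviation up to about 65 ms. You can estimate that spread now by rescoring your data using only the last 60 trials of block 6 and the first 60 of blocks 7 and 8.

Scoring may win some back. Adults can adapt to a new route within two or three repetitions and take as long to readjust, which dilutes whole-block comparisons. Children may differ, so plot your existing data by repetition. If the cost fades, try the first two switch repetitions against the end of training, scoring recovery separately. Short windows are noisier, so keep whichever score has the better ratio of mean to standard deviation, and fix it before next term.

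Before cutting, see where the time goes. You are averaging 2.7 seconds per trial, and the response itself probably takes under one. Use a gap of about 250 ms after each response, save animations for 20-second breaks, and give just 12 to 20 random practice trials. Put any time saved into training, as you may be able to keep 500 trials or more. Having a second laptop ready also speeds up changeovers.

Use each child's median correct reaction time, dropping each block's first two trials, and check that accuracy doesn't rise when they slow down. Counterbalance which route is trained, and make the switch block look like any other.

Pilot it on five or six new children, mainly for timing, since so few can't confirm the effect. If it overruns, use blocks of 48 and keep the final return block. If you can only fit in very little training, a simpler route of six to eight steps is usually learned faster, though children are more likely to notice it.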